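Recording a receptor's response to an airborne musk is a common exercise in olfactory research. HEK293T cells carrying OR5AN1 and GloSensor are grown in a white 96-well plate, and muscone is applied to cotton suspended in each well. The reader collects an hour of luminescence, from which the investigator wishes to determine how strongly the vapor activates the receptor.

Each trace arises from two processes: odorant crosses the medium, and living cells convert its arrival into light. Withdrawing medium shortens the crossing but reduces the overall response, possibly by stressing cells or depriving them of substrate. Even with a hydrophobic musk, a 20 µL well yields only around one third of the peak of a 50 µL well. Begin, therefore, at 50 µL, and keep samples and controls identical in volume. The optimum is not firmly known, and can be located by comparing blank-subtracted peaks at 10 µL intervals.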